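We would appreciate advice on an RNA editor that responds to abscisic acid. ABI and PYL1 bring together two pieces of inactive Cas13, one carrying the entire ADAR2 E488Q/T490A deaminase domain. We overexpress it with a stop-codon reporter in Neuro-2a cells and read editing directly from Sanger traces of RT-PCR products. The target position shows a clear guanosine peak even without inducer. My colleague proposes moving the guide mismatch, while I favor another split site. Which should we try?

Both changes could miss the main source. Abscisic acid recruits an enzyme that is already working, and at high expression it can edit reporter RNA on its own. Reading by sequencing does not remove that background.

For each trace, divide the guanosine peak by the sum of the adenosine and guanosine peaks. Obtain this fraction for the reporter by itself (R), with the deaminase piece (A), with that piece and guide (G), and with everything before (D) and after induction (L). Hold deaminase expression constant.

Your colleague's proposal addresses roughly G−A, and yours addresses D−G. Neither touches A−R, which is likely the largest. If (A−R)/(D−R) confirms this, put wild-type and E488Q domains into the same construct. E488Q/T490A tends to edit more in both states, so do not count on T490A for quietness. Pick the variant with adequate editing and the greatest L/D before adjusting guides.

Evidence for this order is limited and may not carry over to your switch. Replicate the controls, and use amplicon sequencing if the peaks approach trace noise.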